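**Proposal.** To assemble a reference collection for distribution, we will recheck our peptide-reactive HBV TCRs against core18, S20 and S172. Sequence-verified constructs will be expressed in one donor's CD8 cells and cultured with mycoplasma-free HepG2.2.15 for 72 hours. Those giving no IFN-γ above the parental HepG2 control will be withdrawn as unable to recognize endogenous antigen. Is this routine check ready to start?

**Review.** The proposal applies one pass-or-fail standard to reagents with different ligands. Because a cell displays its epitopes unequally, such a test can record the target's shortcomings as defects in the reagent.

Here the S172 entries would suffer. Such a receptor can miss HepG2.2.15 while killing infected HLA-A2-positive HepaRG, so we might withdraw useful stock. The explanation may be little envelope combined with modest avidity, although cell background has not been excluded.

Please don't withdraw a TCR merely for missing this line. Revise the first run to cover different antigen levels and backgrounds by adding high-envelope HepG2-SML and HLA-A2 HeLa transfected with full-length S, each with an antigen-negative counterpart. Test TCR-positive effectors from 1:1 to 1:50, recording killing as well as IFN-γ. Mark an entry as nonrecognizing only if it fails on a target that specifically activates another TCR against the same epitope.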